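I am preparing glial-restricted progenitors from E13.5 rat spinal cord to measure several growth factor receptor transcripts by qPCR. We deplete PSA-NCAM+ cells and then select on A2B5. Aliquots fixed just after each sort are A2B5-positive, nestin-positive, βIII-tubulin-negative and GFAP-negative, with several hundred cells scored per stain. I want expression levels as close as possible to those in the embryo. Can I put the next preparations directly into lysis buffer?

Sorting and lysing immediately is the standard route, and its weakness is that any neurons sharing the selected surface markers end up in the RNA. That happens in embryonic dorsal telencephalon, where most A2B5+/PSA-NCAM− cells are neurons and clearing them takes about a week in bFGF on fibronectin/laminin with two passages. Your fresh spinal cord isolates are already negative for βIII-tubulin, so go ahead and lyse directly. Culturing would only risk moving receptor expression away from its embryonic state.

1. Keep the cells cold after dissociation, and hold processing time similar between litters.
2. Reserve your usual aliquot for staining.
3. Pellet the remainder, rinse, and add lysis buffer promptly.
4. Extract the RNA, treat it with DNase, and reverse-transcribe equal amounts.
5. Run qPCR with validated primers, including controls without template and without reverse transcriptase.
6. Normalize to stable reference genes, treating each independently sorted litter as one biological replicate.

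You can report the results as expression in freshly isolated spinal cord progenitors.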